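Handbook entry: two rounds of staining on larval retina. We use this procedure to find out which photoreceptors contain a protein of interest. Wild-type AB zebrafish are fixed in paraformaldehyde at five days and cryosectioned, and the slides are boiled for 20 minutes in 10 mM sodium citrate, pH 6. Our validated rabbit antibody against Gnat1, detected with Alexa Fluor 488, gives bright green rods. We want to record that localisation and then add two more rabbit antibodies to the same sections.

Keep Gnat1 in the 488 channel and read the green rods as antibody staining, subject to the usual control. That reading would be unsafe in a rod YFP line, because YFP can outlast both boiling and chemical bleaching and supply the whole signal. Wild-type AB fish carry no reporter, so no channel needs reserving.

1. Process a neighbouring section without primary antibody and image it at the same exposure. Dark rods here rule out autofluorescence and nonspecific secondary binding.
2. Image Gnat1 together with DAPI. Use a secondary only in this first round, because an anti-rabbit secondary added later would also find the earlier primary.
3. Inactivate the dye with lithium borohydride at 1–2 mg/ml for 30 minutes under white light. This bleaches CoraLite dyes, but it may only reduce Alexa Fluor 488 and 647.
4. Image again with unchanged settings. Anything left over would otherwise be credited to the next antibody, so confirm the loss of each dye before reusing its channel.
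5. Apply the other two rabbit antibodies as direct conjugates. If you add further rounds, put weak targets early and persistent labels last. Alexa Fluor 555 resists borohydride, so remove it when necessary with 20–30 minutes in citrate at 60°C.
6. Align the rounds on DAPI, which persists through these treatments. Record Gnat1 as present in rods if the signal disappears when the primary is omitted.

Should you adapt this entry to transgenic fish, be aware that the evidence on reporter survival is qualitative and laboratories disagree. Check such a line by imaging unstained sections before and after treatment, beside a treated non-transgenic sibling. The AB slides can go ahead without that test.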